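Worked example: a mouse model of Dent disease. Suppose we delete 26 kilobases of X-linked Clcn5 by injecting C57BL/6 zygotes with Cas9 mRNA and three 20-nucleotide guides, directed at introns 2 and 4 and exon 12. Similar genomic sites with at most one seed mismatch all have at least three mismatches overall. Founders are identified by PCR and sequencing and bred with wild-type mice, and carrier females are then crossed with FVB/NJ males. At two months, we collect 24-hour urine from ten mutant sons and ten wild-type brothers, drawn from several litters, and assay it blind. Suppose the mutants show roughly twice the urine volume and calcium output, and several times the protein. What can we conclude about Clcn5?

The obvious reading is that losing Clcn5 causes polyuria, hypercalciuria and proteinuria. A 26-kilobase deletion spanning much of the coding sequence should abolish ClC-5 function, and males have no second copy. The phenotype also fits the protein's role, since ClC-5 supports the endocytosis by which proximal tubule cells recover filtered proteins.

What could undo this is a mutation made by Cas9 elsewhere and inherited along with the deletion. For that to explain the result, Cas9 would have to cut a poorly matched site, the resulting mutation would have to produce this particular renal phenotype, and it would have to be concentrated in the mutant sons.

Each step is unlikely here. Sites with a nearly intact seed carry at least three mismatches overall, and the rest have multiple seed mismatches, both of which usually reduce cutting greatly. Cas9 delivered as mRNA is also short-lived. More decisively, the breeding separates the deletion from most other changes. Any autosomal mutation remaining in a carrier mother passes to mutant and wild-type sons with equal probability, and is heterozygous because their father is FVB/NJ. It would not systematically divide brothers by Clcn5 genotype across several litters. Only a mutation linked to Clcn5 on the X chromosome would tend to follow the deletion, and a rare cut in that small part of the genome that also happened to mimic Dent disease is a remote possibility. The brothers otherwise share the same F1 background, and the assays were blind.

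The straightforward reading holds. Deleting Clcn5 roughly doubles urine volume and calcium excretion and raises urinary protein severalfold in two-month-old males. The gene is needed for normal renal handling of protein, calcium and water, and these mice reproduce central urinary features of Dent disease.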